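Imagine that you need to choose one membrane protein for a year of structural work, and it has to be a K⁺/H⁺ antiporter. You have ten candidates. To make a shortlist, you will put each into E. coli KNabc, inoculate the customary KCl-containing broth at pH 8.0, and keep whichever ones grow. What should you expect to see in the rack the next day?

KNabc grows at pH 8.0 without any cloned antiporter when the usual 87 mM KCl is present. So expect cloudy tubes throughout, differing only by degree, and no shortlist. Moving to pH 8.5 can eliminate the very protein you want.

Instead, omit the KCl, buffer at pH 8.0 and look at 24 hours. Your positive control, UmpAB, should grow, while empty vector and sodium-only NhaD stay clear. A candidate that fails may still be an antiporter, but start with those that grow, and commit your year to one that passes a vesicle transport assay.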